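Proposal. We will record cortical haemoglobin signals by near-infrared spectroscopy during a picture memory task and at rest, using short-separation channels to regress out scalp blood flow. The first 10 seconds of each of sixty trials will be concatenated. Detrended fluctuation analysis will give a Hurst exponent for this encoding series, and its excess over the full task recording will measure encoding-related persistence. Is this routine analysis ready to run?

Review. Scalp contamination would be most readers' concern, but your short channels address it. I would hold the analysis because it subtracts a value for an uncut record from a value for excerpts placed end to end. When a record contains a repeated event, excerpting can alter its apparent temporal structure, perhaps by changing that repetition or by confining the fit to short, smooth stretches.

Your trials supply the repetition, and your signal is haemodynamic, like BOLD. I therefore suspect that the excess will be positive even if encoding adds nothing, and that you would credit memory with an effect of processing.

In fMRI, splicing short task phases generally pushes the exponent up, close to that of similarly segmented rest. Whether optical recordings do so needs checking. In a pilot, splice sixty 10-second pieces from each other trial phase too. A rise in every phase would point to the procedure. Also cut rest into pieces of that length, shuffle them, and match the total duration. Choose one range of small scales that is straight in all conditions. Then replace the proposed subtraction with comparisons of encoding against the other spliced phases and segmented rest, separately for each cortical region.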